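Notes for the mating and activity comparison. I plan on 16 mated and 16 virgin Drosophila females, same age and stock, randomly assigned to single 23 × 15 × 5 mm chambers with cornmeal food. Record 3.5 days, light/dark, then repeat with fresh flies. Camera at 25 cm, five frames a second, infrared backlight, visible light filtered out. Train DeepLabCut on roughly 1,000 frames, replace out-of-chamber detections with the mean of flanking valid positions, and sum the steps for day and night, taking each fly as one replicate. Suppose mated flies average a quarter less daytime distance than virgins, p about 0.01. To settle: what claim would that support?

Summed steps contain both movement and tracking jitter, which accumulates because every step is positive. A twelve-hour day contains 216,000 frames, so an illustrative error of 0.05 mm per step would give a motionless fly about 11 m. That could be appreciable beside real walking. However, a similar floor in both groups would shrink the percentage difference. To create the result, jitter would have to be substantially greater in virgins, although the camera, illumination and network are shared.

The chambers do become different in one respect. Mated females lay fertile eggs, larvae appear after about a day, and the females tend to spend more time at the food. Larvae or poor contrast there could cause false detections inside the chamber, which the correction would miss. These jumps would mostly add distance to mated flies, working against the observed reduction. Prolonged locking onto an egg could remove distance, but it would have to hide about a quarter of their travel, which is unlikely for a well-trained network following a much larger adult. Viewing late footage with tracks overlaid would readily expose it.

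Replacing out-of-chamber detections also shortens paths by cutting corners. Brief gaps lose very little in so small an arena, and only long, frequent gaps concentrated in mated flies could explain the effect. Nothing described suggests that pattern.

The result would therefore support the claim that mating reduces daytime locomotion in females of this stock, housed singly with food in these chambers, with tracked distance about 25% lower. The exact percentage depends on the jitter floor and may understate the reduction in walking. It would not establish more sleep or less activity of every kind, because feeding and egg laying cover little ground, nor would it separate a direct mating signal from responses to offspring and altered food.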